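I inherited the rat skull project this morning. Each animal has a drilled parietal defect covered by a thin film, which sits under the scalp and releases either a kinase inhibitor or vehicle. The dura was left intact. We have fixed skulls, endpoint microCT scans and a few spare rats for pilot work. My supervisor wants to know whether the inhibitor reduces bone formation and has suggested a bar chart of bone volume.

Before plotting anything, I need to ask where the drug goes. A film on top may dose the periosteum and rim while sparing the underside. In mice, that dural side supplies around 60% of new bone, which is why a deletion with SMA-CreERT2, which largely misses it, can disappear in microCT totals. My film could behave similarly. Halving the remaining 40% would cost only a fifth of new bone, and old bone in the scan would shrink the percentage further.

I cannot assume mouse proportions in rats, so I will measure them in our vehicle group. I will also use the spare animals to map where the kinase is inhibited, and name those sites as primary before unblinding.

Then I will decalcify the skulls with both surfaces intact and stain central sagittal sections with hematoxylin and eosin. Following the cement line, I will trace outer, leading-edge and dural new bone separately, including the flanks. I will average per rat and compare treatments site by site. If an unexposed site is unchanged, that tells me nothing about its sensitivity. The bar chart becomes secondary.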